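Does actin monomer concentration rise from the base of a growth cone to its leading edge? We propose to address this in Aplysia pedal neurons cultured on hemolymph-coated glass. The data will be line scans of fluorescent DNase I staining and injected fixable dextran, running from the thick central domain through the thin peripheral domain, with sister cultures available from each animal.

The obvious analysis divides DNase I by dextran to cancel thickness and stops there. However, cultured Aplysia cones retain staining unevenly after live extraction: the periphery loses most, and the center loses less.

Each scan set will thus be paired with cultures extracted alive in stabilizing buffer containing 1% Triton X-100 for 3–5 minutes, then fixed, stained and imaged identically. Each domain's retained fraction is its extracted mean over its fixed-first mean, both background-subtracted. Sizable, differing fractions will be reported, with longer washout and mitochondrial labeling preceding any correction. Otherwise, we will plot the ratio unaltered.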